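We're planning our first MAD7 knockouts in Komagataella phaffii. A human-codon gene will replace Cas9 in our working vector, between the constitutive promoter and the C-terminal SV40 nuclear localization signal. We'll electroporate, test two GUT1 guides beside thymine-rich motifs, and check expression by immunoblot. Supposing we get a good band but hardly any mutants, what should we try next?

Your blot would show that the enzyme exists, but its substrate lies in a separate compartment. A targeting device that moves one protein efficiently may barely move another, which then seems inactive. Microscopists meet this when using rapamycin to draw tagged proteins to a membrane anchor. Freely diffusing ones arrive in minutes, while DAAM1 mostly stays behind, probably held by actin filaments.

Likewise, SV40's success with Cas9 doesn't guarantee that it takes MAD7 into the nucleus. You could end up discarding good guides and a capable enzyme.

Change the signal before you recode anything. With human-codon MAD7 in this yeast, replacing SV40 with one C-terminal copy of the host's Set7 signal can lift disruption from a few percent to over half. Set7 might improve import or instead avoid a toxic excess in the nucleus, and the ranking rests on little evidence, so keep SV40 for comparison.

If you can, pair both signals with several coding sequences, because the choices interact. A host-optimized gene is an unreliable rescue, and can give few transformants and no edits. Score 40–70 random colonies per construct for poor growth on glycerol, note the transformant yield, and retest the winner at another locus.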